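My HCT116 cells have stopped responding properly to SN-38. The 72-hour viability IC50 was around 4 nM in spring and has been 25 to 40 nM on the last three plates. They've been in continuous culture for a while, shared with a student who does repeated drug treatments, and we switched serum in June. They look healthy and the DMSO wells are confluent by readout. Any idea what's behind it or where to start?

My best bet is that the culture has been selected for resistance or mixed with the student's treated cells. Thaw an early vial, test it for mycoplasma and keep it separate.

Next is overgrowth, since confluent controls distort the IC50 and slowly dividing cells escape SN-38. Seed about 1,000 to 2,000 cells per well in 96-well plates, aiming for under 80% confluence at readout. Degraded drug comes next, then serum, which can alter growth and drug binding.

Run current and thawed cells side by side with old and fresh SN-38, adding the old serum if any remains. If only the current cells resist, replace them. If fresh drug or old serum restores sensitivity, you have the culprit, and if everything returns to 4 nM, it was probably density.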